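Six weeks is enough to see prion damage in cultured brain slices that overproduce prion protein. Slices from normal mice need about five months, so an endpoint adapted from the faster tissue makes them seem unharmed.

Similarly, the zone around a meropenem disk can look empty at the routine overnight reading, yet contain bacterial colonies at 40 hours. Both tests miss a real response by closing before slow cases can show it.

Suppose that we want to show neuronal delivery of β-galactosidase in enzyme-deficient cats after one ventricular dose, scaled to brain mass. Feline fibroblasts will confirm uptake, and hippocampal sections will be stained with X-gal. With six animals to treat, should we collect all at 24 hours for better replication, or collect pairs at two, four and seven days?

The first option stakes everything on an interval suited to faster events, when delay and failure may still look alike. Neurons could be our late colonies, and six early negatives would wrongly condemn the treatment. Unlike a plate, a brain cannot be reincubated, so later readings need their own animals.

In mice, limited evidence shows mainly perivascular staining at 24 hours and neuronal staining only at 48. The timing in cats needs checking, so choose the spread.

1. Collect pairs at two, four and seven days as a pilot.
2. Score neurons separately from vessels, against normal and untreated deficient tissue.
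3. Where only vessels stain, await the later collections before altering the dose.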